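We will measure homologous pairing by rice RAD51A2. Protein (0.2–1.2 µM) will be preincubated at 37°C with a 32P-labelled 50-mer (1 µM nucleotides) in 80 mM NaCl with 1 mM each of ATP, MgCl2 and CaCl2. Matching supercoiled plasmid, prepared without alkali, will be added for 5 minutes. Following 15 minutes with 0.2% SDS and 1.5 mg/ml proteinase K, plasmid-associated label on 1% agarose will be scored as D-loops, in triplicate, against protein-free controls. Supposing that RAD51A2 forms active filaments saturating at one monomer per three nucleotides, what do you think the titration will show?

The assay scores any label travelling with the plasmid as a D-loop, and the protein-free control would not reveal protein-dependent attachment unrelated to sequence. RAD51 filaments do contact nonhomologous duplex during their search, so it is worth asking whether such complexes could reach the gel.

They would have to survive 15 minutes in 0.2% SDS with 1.5 mg/ml proteinase K, followed by electrophoresis. Those contacts are held together by protein, and this treatment is ample to dismantle the few tens of micrograms per millilitre of recombinase present. RAD51 does not covalently join DNA molecules, and short chance matches will not hold the oligonucleotide once the protein is gone. A fully paired 50-mer, by contrast, is stabilised by negative supercoiling. Preparing the plasmid without alkali also avoids the irreversibly denatured forms that readily anneal to oligonucleotides unaided. A protein-dependent band can therefore reasonably be read as homologous pairing.

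The shape of the titration follows from the stoichiometry. With 1 µM nucleotides and one monomer per three nucleotides, nominal saturation requires about 0.33 µM RAD51A2. At 0.2 µM there is enough protein to cover at most 60% of the DNA, so pairing should be submaximal. ATP supports filament assembly, and calcium should help maintain the active state by slowing hydrolysis.

Expect a labelled band at the plasmid position that strengthens from 0.2 µM and levels off at roughly 0.4 to 0.6 µM, allowing for incomplete binding, with little or none in the protein-free lanes. Further protein should add little, and the yield may dip towards 1.2 µM if the excess coats the duplex. The absolute yield cannot be predicted from these details, but that saturating response would show that RAD51A2 promotes homologous pairing.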